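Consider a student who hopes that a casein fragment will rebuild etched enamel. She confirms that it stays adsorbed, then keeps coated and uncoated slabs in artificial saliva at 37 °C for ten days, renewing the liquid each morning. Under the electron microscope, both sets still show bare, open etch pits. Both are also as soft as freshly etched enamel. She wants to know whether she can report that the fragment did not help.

A hasty report blaming her solution would excuse a coating that had a fair test. That excuse has force when a strongly supersaturated buffer leaves jumbled mineral on coated and uncoated enamel alike, probably through spontaneous precipitation. You would then retest for about six days in something slower. But she already used artificial saliva, allowed ample time, and found the pits bare. No deposit was there to conceal guided growth. She should make the ordinary comparison with her controls, give its uncertainty, and report no detectable repair under these conditions.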